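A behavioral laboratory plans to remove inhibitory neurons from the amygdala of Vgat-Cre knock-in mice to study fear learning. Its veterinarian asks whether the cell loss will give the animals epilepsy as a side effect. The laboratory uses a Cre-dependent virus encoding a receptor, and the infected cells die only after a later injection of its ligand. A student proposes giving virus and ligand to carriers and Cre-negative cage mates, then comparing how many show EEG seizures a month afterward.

Question 1. Why would the proposal fail to answer the veterinarian?

Answer. It changes genotype and cell survival together, and a Vgat driver may be susceptible with its neurons intact. Reduced transporter expression and easier kindling are known in a Vgat-Cre line. In the related Vgat-FlpO line, roughly half of heterozygotes or more may seize following injection and implantation alone, at rates much like those seen weeks after ablation. The student could therefore blame cell loss for seizures that would have happened anyway. That estimate rests on little evidence and may not apply to this line, which is why the laboratory must measure its own background.

Question 2. How should the experiment be run?

Answer. Above all, randomize carrier littermates between ablation and control, keeping surgery the same. Use two carrier controls, one given receptor virus and saline, the other given reporter virus and ligand. Present any Cre-negative mice separately.

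Let the animals recover for two weeks, then obtain a week or more of continuous video-EEG before giving ligand. Lengthen this when events are scarce. With r seizures a day, T days of recording show none with probability exp(−rT). For r = 0.2 and T = 7, that is about one chance in four, and clustering raises it. Continue recording through treatment and for at least four weeks, since a late start could miss severe early clusters.

Question 3. How should the results be calculated and worded?

Answer. Use seizure frequency, because the fraction of mice seizing may be high from the outset. For each week, calculate effect = mean(after − baseline) in ablated carriers − mean(after − baseline) in control carriers. Verify that controls remain stable, and examine whether starting frequency predicts the change. If seizures preceded the ligand, an excess means at most that ablation made epilepsy worse. Any late excess could partly result from prolonged early seizures. If adequately recorded control carriers remain free of seizures, the line's background is much less of a concern.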